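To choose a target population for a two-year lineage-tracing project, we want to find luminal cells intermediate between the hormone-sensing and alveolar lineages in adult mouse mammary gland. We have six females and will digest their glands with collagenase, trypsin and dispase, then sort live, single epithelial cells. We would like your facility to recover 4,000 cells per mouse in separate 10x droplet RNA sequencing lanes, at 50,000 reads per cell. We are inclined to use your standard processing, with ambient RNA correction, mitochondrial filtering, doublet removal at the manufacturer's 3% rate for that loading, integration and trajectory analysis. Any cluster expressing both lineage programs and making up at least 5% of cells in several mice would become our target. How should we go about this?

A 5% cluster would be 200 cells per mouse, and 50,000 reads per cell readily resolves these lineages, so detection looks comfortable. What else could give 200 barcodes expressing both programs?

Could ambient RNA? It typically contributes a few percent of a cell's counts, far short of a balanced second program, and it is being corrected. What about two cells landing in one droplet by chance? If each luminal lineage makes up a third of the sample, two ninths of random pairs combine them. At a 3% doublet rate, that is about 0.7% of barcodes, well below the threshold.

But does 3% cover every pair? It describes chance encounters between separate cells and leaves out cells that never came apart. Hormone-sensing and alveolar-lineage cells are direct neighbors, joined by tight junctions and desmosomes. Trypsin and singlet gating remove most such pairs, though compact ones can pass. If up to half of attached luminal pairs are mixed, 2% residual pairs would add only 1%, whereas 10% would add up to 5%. Nothing in the plan measures that frequency, and calculation cannot supply it. Limited experimental evidence from dissociated epithelia suggests that doublet estimates can reach roughly 30% even after sorting, although those estimates are computational and vary between preparations. Removal fixed at 3% discards only 120 barcodes, while even 10% attached pairs would contribute 400.

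Would six mice expose the artifact? They share the same anatomy and digestion, so it could recur in every lane. Trajectory analysis would then put the summed profiles between the two lineages, just where an intermediate belongs. The whole selection rule could be met without one intermediate cell.

I would sequence as proposed but treat any mixed cluster as suspected doublets. Before integration, check in each mouse whether it has higher counts than both parents, lacks its own markers and matches their synthetic mixture. Then commit the two years only if tissue staining shows both programs inside one membrane outline with one nucleus. I am confident that 3% is no ceiling, though I cannot predict your actual rate.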